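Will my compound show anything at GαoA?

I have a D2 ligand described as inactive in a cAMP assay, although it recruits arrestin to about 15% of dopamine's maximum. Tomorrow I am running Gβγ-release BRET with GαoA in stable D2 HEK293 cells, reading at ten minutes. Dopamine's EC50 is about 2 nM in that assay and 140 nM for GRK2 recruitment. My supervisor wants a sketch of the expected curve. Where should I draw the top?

Best answer: Draw it at 95-100% of dopamine. The arrestin signal shows that your ligand activates D2, and dopamine's seventyfold potency gain suggests ample spare receptors at GαoA. Even an agonist missed by cAMP can then saturate the sensor.

Judge efficacy from Gαi1 or arrestin instead. For bias, compare operational-model log(τ/KA) values between pathways after subtracting dopamine's.

Experience differs among labs, so titrate to 10 µM, fit the top freely and include aripiprazole. If that weak agonist also reaches full height, your plateaus cannot rank efficacy.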